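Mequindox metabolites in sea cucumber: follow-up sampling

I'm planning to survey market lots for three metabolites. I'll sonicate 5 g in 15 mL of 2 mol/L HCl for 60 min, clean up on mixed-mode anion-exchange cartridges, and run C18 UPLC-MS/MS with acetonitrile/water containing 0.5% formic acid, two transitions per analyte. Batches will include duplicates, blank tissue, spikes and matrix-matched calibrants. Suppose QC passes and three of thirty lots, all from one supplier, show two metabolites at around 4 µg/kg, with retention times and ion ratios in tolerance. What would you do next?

The natural reading is that these three lots contain real residues. Two metabolites occur together, each meets the retention time and ion ratio criteria, and the positives cluster with one supplier. Provided 4 µg/kg is above your validated quantification limit, that is good evidence.

Contamination in the laboratory could undo it, particularly if that supplier's samples were prepared together or injected after a high calibrant. However, carryover should fade over successive injections and make duplicates disagree, while contaminated reagents should appear in the blanks and other lots. Your spikes contain all three analytes, so transfer from them would also tend to bring the third along. With passing QC and twenty-seven negative lots, this explanation is unlikely.

I would therefore treat the findings as real and move to confirmation and traceback. Extract fresh portions of retained tissue from the three lots, interspersed with blanks, and report each metabolite with its recovery and measurement uncertainty. Then sample more lots from that supplier alongside a few from others, recording farm, harvest date and product form. Ask for treatment records and, if possible, feed, water and sediment samples, since tissue residues alone cannot distinguish deliberate dosing from indirect exposure. Check the applicable residue rules before calling the lots noncompliant, and pass confirmed results to the relevant authority.

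The result stands as low-level residues in three lots, and that supplier is where your next sampling effort belongs.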